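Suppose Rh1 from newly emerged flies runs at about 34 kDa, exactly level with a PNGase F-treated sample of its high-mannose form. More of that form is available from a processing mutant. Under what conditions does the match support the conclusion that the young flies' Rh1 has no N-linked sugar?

Start with the products. PNGase F removes the glycan and converts its asparagine to aspartate. Endo H preserves the asparagine and leaves one GlcNAc. Call their migration distances P and E, and define the gap as g = P − E.

For Rh1, g can be slightly positive, on slender evidence. The GlcNAc is the likely cause, but the products also differ in charge, so g cannot be calculated from sugar mass. It must be measured.

Let r be the smallest separation the gel resolves. An unknown at distance U appears to match whenever |P − U| < r. If |g| < r, the one-sugar product also passes this test. A match is therefore informative only when |g| ≥ r.

To test that condition, digest the mutant protein completely with each enzyme and equalize the buffers. Run untreated protein, both digests and a mixture of the stopped digests in duplicate. A reproducible doublet satisfies it.

An unknown that then matches P and shifts with neither enzyme is consistent with having no N-glycan. Without the doublet, or for chemical proof, use mass spectrometry.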